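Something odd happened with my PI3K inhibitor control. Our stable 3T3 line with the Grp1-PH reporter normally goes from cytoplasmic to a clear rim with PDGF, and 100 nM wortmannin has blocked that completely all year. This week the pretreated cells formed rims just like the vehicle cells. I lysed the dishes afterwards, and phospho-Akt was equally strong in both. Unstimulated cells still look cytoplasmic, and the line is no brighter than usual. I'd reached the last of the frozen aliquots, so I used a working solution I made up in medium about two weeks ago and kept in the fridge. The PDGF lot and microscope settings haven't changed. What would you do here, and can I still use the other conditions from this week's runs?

Your wortmannin has almost certainly gone off. It is unstable in culture medium, losing activity over minutes to hours at 37°C, and refrigeration won't preserve it for two weeks. The strong phospho-Akt agrees with the rims, so PI3K was still active and your reporter was telling the truth.

I'd buy fresh powder, dissolve it in anhydrous DMSO at 1 to 10 mM, and freeze single-use aliquots at -20°C, dry and protected from light. Dilute into serum-free medium immediately before use, pretreat at 100 nM for 20 to 30 minutes, and keep it present when you add PDGF. A 100 µM intermediate in DMSO gives you a convenient 1:1,000 dilution, with 0.1% DMSO as the vehicle control.

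Before the next full experiment, run unstimulated cells, vehicle plus PDGF, and fresh wortmannin plus PDGF, then image and blot as before. I'd expect the complete block to return. If you're waiting on delivery, borrow some GDC-0941 and use it at 1 µM, or LY294002 at 20 to 50 µM. Both are more stable and better suited to long movies. If one of those works and fresh wortmannin doesn't, check the new stock and its dilution.

The conditions that didn't involve that solution should be usable, since your unstimulated and PDGF controls behaved normally. Exclude everything that received the old wortmannin, including combination treatments, and don't relabel those dishes as extra vehicle controls. Check whether any earlier runs used the same solution, too, because partial inhibition is easier to miss.

What this week's runs lack is their own demonstration that the response depends on PI3K. For routine PDGF comparisons, your year of successful controls makes that a small concern, so record the failure and keep the data. If a conclusion rests on PI3K dependence, particularly for a new stimulus or treatment, repeat that comparison with fresh inhibitor alongside it.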